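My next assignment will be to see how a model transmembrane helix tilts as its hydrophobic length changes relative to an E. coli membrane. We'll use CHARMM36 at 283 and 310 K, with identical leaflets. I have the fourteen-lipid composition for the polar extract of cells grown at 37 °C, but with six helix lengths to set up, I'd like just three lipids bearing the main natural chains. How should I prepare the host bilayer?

I should match the host's saturation to the extract and test it against the full mixture at 283 K before inserting any helix. Mismatch is measured against bilayer thickness, so an error in the host enters every result. Simply keeping the dominant native chains can give a modestly over-ordered bilayer, around 0.05 nm too thick.

Saturation comes first because it can do the most damage. Palmitoyl at every sn-1 position means 50% saturated chains, enough to gel part of this bilayer at 277 K. That is close enough to my cold runs to take the precaution. My targets are about 37% saturated, 38% unsaturated and 25% cyclopropanated. Each fraction is Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ the chains in that class and Nᵢ all the chains on the lipid.

I'll start with 72% phosphatidylethanolamine carrying 16:0 and 18:1 Δ11, 23% phosphatidylglycerol carrying two cy17:0 chains, and 5% cardiolipin carrying one cy17:0, two 16:0 and one 18:1 Δ11. The saturated share is (0.72 + 0.10)/2.10, or 39%. It's fine that the phosphatidylglycerol contributes nothing to it.

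Next I'll run peptide-free replicates of this mixture and the full one at 283 K, comparing area per lipid, thickness and tail order. Different labs get different answers, so my own runs will decide. Agreement means I keep the native chains.

If the small mixture is too ordered, I'll change Δ11 to oleoyl, 18:1 Δ9, in both lipids and repeat the comparison. Oleoyl packs less tightly and should bring all three measures close, with a little extra thickness remaining in the cold. If the match is inadequate, I'll use all fourteen lipids.

The swap isn't established for bilayers containing protein, so I'll also compare tilt and local thickness for one helix in the chosen host and the full mixture. If they agree, I'll run the series in three lipids, and if they don't, in fourteen.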